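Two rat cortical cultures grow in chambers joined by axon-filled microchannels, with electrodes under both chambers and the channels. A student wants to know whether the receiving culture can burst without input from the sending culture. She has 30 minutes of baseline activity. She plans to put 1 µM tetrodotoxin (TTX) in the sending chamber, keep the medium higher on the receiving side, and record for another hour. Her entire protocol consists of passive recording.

Go ahead with TTX as planned.

**1. When would upstream TTX be the wrong choice?**

It causes trouble when you stimulate the channel axons and measure the downstream response. TTX can disable that pathway despite a counterflow, probably by seeping to the stimulated segments. Such experiments call for upstream CPP and CNQX, 50 µM each, which block glutamate receptors and spare conduction.

**2. Why does that concern not apply here?**

She delivers no pulses. Her question requires the incoming axons to be quiet, so losing their excitability costs her nothing. TTX also stops the intrinsic upstream firing that receptor antagonists would leave, and downstream spontaneous firing can remain stable for a few hours with this arrangement.

**3. How should she proceed?**

She should add the TTX, hold the receiving fluid level about 2 mm higher, and discard the first 20 minutes. After confirming upstream silence, she can compare downstream bursting with baseline and with a sham medium exchange. Large and small bursts should be analyzed separately, since pooling can conceal changes.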